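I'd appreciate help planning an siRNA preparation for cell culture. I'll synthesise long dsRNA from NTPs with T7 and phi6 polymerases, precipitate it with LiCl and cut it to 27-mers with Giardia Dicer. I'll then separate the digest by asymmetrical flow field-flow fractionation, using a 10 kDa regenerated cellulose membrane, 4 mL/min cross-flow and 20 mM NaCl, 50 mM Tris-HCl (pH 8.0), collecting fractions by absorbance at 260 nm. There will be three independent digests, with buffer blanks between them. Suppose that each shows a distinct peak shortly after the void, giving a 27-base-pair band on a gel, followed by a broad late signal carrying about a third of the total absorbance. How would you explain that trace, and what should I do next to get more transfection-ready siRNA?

I start by imagining that the early fraction performs badly in cells despite clean blanks and a good gel band. What could those checks miss? An RNA stain would not reveal leftover nucleotides or protein, so I wonder whether either could travel with the siRNA.

NTPs absorb strongly at 260 nm and could inflate the apparent yield, but they would have to survive two removal steps. LiCl precipitation leaves most in the supernatant, and at about 0.5 kDa the remainder should wash through a 10 kDa membrane during focusing and cross-flow. The duplex, at roughly 17 kDa, should be largely retained. Significant nucleotide contamination therefore looks unlikely.

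The enzymes would be retained, but LiCl also removes much of the polymerase. Dicer is added afterwards, so it is the better candidate. However, all three enzymes are roughly 75 to 100 kDa and should diffuse more slowly than a 27-mer, eluting later. Some overlap with the peak's tail is possible, but I would not expect enough to spoil a central cut. Protein also absorbs far too weakly at 260 nm to plausibly explain a third of the signal.

That leaves longer RNA as the natural source of the late material. Uncut substrate and digestion intermediates span many sizes and diffuse slowly, giving just such a broad signal.

I therefore read the trace as well-separated siRNA followed by incompletely digested dsRNA. I would confirm the late fraction's sizes on a gel, then run a small series with more Dicer or longer incubation, and concentrate and redigest the late material. Complete conversion would give at most roughly 50% more siRNA. I would pool the centre of the early peak, avoiding the tail because long dsRNA can trigger interferon responses, then concentrate it, exchange it into sterile RNase-free buffer and quantify it for transfection.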